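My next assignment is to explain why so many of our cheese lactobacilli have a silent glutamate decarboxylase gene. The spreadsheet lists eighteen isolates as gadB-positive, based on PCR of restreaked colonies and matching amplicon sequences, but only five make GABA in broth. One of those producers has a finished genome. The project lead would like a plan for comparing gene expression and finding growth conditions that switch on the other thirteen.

Before I call a gene silent, I have to know it is there. The spreadsheet shows only that gadB DNA reached the tubes. A trace can follow an isolate through repeated restreaking and yield a flawless sequence, so I could spend months trying to induce a gene these cells lack.

The plan therefore starts with qPCR on genomic DNA from all eighteen. I'll measure gadB and single-copy *tuf* in replicate against quantified standards, with the sequenced producer, a noncarrier, and an extraction blank as controls. Dividing gadB copies by *tuf* copies gives me approximate copies per genome.

Nonproducers at about one or above belong in the expression experiment. Those near 0.001 or lower get relabeled as trace and left out, since their lack of GABA needs no regulatory explanation. Intermediate ones need several colonies tested individually.

Those cutoffs aren't validated for gadB, so I'll sequence representative and unclear genomes, checking flanks, depth, and raw reads. If no nonproducer turns out to be a carrier, we have no silent gene to investigate.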